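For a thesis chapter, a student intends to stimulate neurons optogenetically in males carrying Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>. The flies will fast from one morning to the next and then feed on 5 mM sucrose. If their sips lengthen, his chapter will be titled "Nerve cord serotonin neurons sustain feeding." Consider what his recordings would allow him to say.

**How does the change in sipping arise?** Light activates every labeled neuron. Here that means nerve cord cells plus a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain cells.

**Can so few brain cells be ignored?** No, because small groups can drive behavior. The SEL cells even resemble sugar-responsive neurons in position, although their role here remains a guess.

**What should he conclude?** The recordings cannot separate the groups. Until he tests them individually, he should write, "Joint activation of nerve cord, SEL and PLP neurons lengthens sips in starved males."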